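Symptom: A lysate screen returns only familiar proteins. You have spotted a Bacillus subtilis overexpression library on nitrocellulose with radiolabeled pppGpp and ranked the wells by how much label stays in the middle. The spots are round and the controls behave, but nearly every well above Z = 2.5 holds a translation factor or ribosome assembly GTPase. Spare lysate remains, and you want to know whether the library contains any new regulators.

The usual first move is to repeat the plates and challenge the hits with competitors. Repeats may rescue a borderline well, but they reproduce the same unwanted binding, and a challenge confined to hits never reaches the proteins you missed.

Likely cause: GTP-binding proteins also take up pppGpp. Those from the host raise the baseline, while overexpressed ones inflate the standard deviation against which their neighbors are judged.

Remedy: Spend the spare lysate on rerunning every well, including all negatives, with 100 µM unlabeled GTP. First check that this dose lowers empty-vector and GTPase signals while a known selective binder still stands out, and adjust it if necessary. Score the new run as Z = (fraction bound − plate mean)/plate standard deviation, using its own statistics without added controls. Keep anything above 2.5 in either run, since hits lost with GTP may be real targets of both nucleotides.

Verification: Look at raw fractions, because a tighter plate alone raises Z, and confirm binding with purified protein. Support for this remedy is limited, so new hits are not guaranteed.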